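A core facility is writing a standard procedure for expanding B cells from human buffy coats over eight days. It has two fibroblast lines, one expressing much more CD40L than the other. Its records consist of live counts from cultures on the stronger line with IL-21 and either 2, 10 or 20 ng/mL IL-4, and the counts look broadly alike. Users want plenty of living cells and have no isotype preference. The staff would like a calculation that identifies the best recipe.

Add cultures with no IL-4 on both feeder lines. Alongside IL-21, IL-4 can impair survival at just 1 ng/mL, particularly with high CD40L. Similar counts at three higher doses may simply share the same penalty.

To derive the comparison, note that average division rate r and death rate d give N = N0·exp[(r − d)t]. The response y = ln(N/N0) therefore measures accumulated net growth. If two signals affected growth independently, their contributions would add. If one alters the other's effect, a product term is needed.

Let A be −1 without IL-4 and +1 with it, and let B be −1 for weak CD40L and +1 for strong. Then

y = b0 + b1·A + b2·B + b12·A·B.

Subtracting weak from strong gives 2(b2 + b12) with IL-4 and 2(b2 − b12) without it. The first difference minus the second equals 4·b12, which is negative under antagonism. The existing records all have A = B = +1, so they cannot reveal it.

Run all four combinations at 1,000 and 4,000 feeders per well in 96-well plates, with 1,000 B cells and 10 ng/mL IL-21. Use randomised replicates from several donors, and record absolute live B-cell numbers and viability on day 8. Fit each response, adding density and its interactions, then remove unsupported terms. Inspect individual wells coloured by feeder line at each IL-4 level.

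Next, refine influential quantities using a three-level Box–Behnken design with squared terms, and validate in new donors.

The likely procedure is IL-21 alone on ample feeders. Should a user later need IgE, begin with plentiful weak feeders and about 0.1 ng/mL IL-4 at seeding only. These expectations have a narrow evidence base, so repeat the comparison if you change feeders or add B-cell receptor stimulation.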